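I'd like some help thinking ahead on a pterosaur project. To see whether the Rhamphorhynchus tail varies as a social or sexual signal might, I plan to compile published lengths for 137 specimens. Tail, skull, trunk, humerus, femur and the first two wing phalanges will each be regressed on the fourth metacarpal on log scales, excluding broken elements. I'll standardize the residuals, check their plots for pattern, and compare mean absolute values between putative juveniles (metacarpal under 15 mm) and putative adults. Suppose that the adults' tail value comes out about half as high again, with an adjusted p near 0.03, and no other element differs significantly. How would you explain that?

I start with what the animal experiences. A youngster probably flies early, with wings and tail both under mechanical constraint. As it matures, its wings still have to carry it, but a tail bearing a display vane could grow differently according to sex or condition. After death, the carcass drifts, sinks and is flattened, so I wonder whether the tail I measure is still the one it flew with. Long bony rods bind most of the vertebrae together, which limits stretching and scattering, and broken elements are excluded. An overlooked missing tip would remove little length, and should affect delicate juveniles at least as much. That is a poor explanation for extra scatter in adults.

Could a couple of odd specimens produce the difference without showing on the plots? Standardized residuals average roughly 0.8 in absolute value, so the groups might sit near 0.65 and 1.0. With, say, 30 measurable adult tails, the excess totals about ten standard deviations. Two animals supplying all of it would each lie five or six deviations out, which would be conspicuous. Milder oddities could nudge p across 0.05, but are unlikely to create the effect.

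I also consider the shared ruler. If adult metacarpals were unusually variable or badly measured, residuals would widen for every element, particularly the tightly correlated wing bones. A difference appearing only in the tail argues against that, while the plots should expose any serious curvature in tail growth.

I would therefore read this as moderate evidence that relative tail length really becomes more variable in larger, presumably mature animals. That fits a social or sexual signal developing with maturity, through sex differences or condition-dependent growth. I would report it as support for that hypothesis, while noting that lengths alone cannot separate display from a relaxation of aerodynamic constraint on the adult tail.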